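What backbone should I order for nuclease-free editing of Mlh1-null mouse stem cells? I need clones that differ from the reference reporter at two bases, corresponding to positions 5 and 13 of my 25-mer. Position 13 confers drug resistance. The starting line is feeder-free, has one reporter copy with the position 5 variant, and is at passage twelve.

Wanting an unselected base alongside a selected one usually calls for care, since cells can shorten a donor and keep only its middle. A new change at position 5 is mostly lost, probably to an endonuclease, and is rescued by three phosphorothioates immediately on its 3′ side.

For that loss to matter, though, the oligo has to be the source of the outer base. Your cells already have it. Whether position 5 comes from the oligo or from the chromosome, it reads the same, so you are really making one central edit.

Order an ordinary phosphodiester backbone, matching your line everywhere except for a locked nucleic acid at 13. Then select and confirm as usual.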